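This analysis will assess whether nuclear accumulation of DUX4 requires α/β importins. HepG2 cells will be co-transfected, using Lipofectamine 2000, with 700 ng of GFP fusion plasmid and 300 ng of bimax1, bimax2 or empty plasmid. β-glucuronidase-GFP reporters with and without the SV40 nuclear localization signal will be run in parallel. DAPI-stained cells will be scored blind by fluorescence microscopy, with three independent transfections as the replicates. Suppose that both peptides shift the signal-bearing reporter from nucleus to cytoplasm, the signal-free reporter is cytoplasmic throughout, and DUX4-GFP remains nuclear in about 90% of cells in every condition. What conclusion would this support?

If your conclusion proved wrong despite these controls, the likeliest hidden step would be that the reporter and DUX4 were tested in different cells. DUX4 might have stayed nuclear because its cells received too little bimax, or because it entered before the peptide accumulated. However, plasmids mixed in the same lipid complexes usually enter together, and your reporter faced the same DNA ratio and the same head start. To explain your result, inhibition would have to fail in nearly all DUX4-positive cells while succeeding in the parallel wells. That is unlikely, especially with two peptides and no drop from 90%.

You might also wonder whether any extra importin cargo would displace the reporter by competition. But competition is how bimax works: it occupies the cargo-binding sites of importin α very tightly. An ordinary cargo would be much less effective, and either way the reporter shows that classical import was impaired while DUX4 still accumulated. This would not change your reading.

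The remaining possibility is that DUX4 needs very little import capacity, or enters slowly and is retained on DNA, so that scoring cells as nuclear conceals slower entry. At roughly 80 kDa, the fusion should diffuse through pores poorly, although not at zero rate. Escaping through residual importin α would require it to compete far better than the strong SV40 signal against very tight inhibitors, which is the less likely explanation. A partial effect on import rate remains possible, but your question is about a requirement for accumulation.

Your result would support the conclusion that DUX4-GFP does not require the classical importin α/β pathway to accumulate in HepG2 nuclei. It would not identify the alternative route or show that DUX4 never uses the classical one. Because bimax targets importin α, direct transport by importin β or another receptor remains open.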